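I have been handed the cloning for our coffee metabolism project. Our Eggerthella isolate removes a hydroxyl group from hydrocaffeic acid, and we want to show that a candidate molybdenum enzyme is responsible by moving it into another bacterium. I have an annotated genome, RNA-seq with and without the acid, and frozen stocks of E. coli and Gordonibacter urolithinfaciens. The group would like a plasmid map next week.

I will use Gordonibacter, since constructs of this family that work there can fail in E. coli. It has dehydroxylases of its own, so I need an empty-vector control to measure background conversion.

My biggest decision is where the insert ends. Three subunits and a regulator would make a tidy map, but a blank result would tell me nothing about our candidate. Even adding the obvious maturation genes is unsafe. The related dopamine enzyme depends on five accessory genes, and I would have discarded two of them on sight, one labeled helicase-domain and the other hypothetical. Meanwhile, I would have kept its dispensable membrane anchor.

So I will lay the RNA-seq over the locus and take every neighbor that rises with hydrocaffeic acid, along with the regulators. Where coverage is poor, I will keep the whole cluster and use related genomes to judge its edges.

Next I will check whether other dehydroxylases sit in tandem with ours. If so, shared helpers may lie at one end, always transcribed and therefore missing from my induced list. Those go in too. Borrowing another cluster's helpers is no shortcut, as the catechin set does not serve the dopamine enzyme.

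The first build keeps native regulation. Any later cumate version gets compared against it and must still transcribe all the accessory genes. A new promoter might replace the activator, but I cannot assume it replaces a helicase-domain gene.

Success means dehydroxylated product above background by LC–MS/MS. If there is none, I will look for the protein. Its absence sends me to regulation or the helicase-domain gene, and its presence sends me to maturation or electron delivery.

Only the dopamine locus has been mapped gene by gene, so ours may differ. Once the full insert works, I can find out through single deletions, then check any combination separately.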